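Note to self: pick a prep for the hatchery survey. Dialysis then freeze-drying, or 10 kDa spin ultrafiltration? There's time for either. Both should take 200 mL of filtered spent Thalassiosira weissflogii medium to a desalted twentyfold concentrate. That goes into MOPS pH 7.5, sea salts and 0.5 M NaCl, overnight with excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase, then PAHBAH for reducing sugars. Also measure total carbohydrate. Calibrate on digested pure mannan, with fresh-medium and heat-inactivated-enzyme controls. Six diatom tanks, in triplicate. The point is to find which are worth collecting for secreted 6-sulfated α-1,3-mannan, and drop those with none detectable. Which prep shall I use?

Each 200 mL sample contains about 7 g of sea salt and perhaps 0.2 to 2 mg of polysaccharide. Either method can remove that salt, and a large mannan should be retained by both. Eighteen samples total 3.6 L, however, which means about fourteen fills per sample in 15 mL spin units, with mucilage accumulating on the membrane. Dialysis handles them in parallel.

Sensitivity looks adequate. Mannan at 1 mg/L is about 4 µM in sulfated residues, rising to 80 µM on concentration. After twofold dilution into the digest, that remains above a PAHBAH limit of roughly 10 µM. Free sugars leave during desalting, and intact polymers contribute few reducing ends, which the heat-inactivated control subtracts.

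The less certain quantity is the fraction digested. Both preparations select by size, so both concentrate other sulfated polysaccharides, proteins and polymer-bound metals twentyfold too. In a mannan-poor tank these could outweigh the target many times, and their charged groups could reach hundreds of micromolar against enzymes near one micromolar. Excess enzyme, judged on pure substrate, need not be excess here. The 0.5 M NaCl weakens nonspecific electrostatic binding but does not exclude active-site inhibition, and stalling any of the three enzymes would cut the signal.

Inhibition is only a risk, but it would look exactly like absence. Pure standards and fresh medium lack the secreted material, inactivated enzymes cannot report on activity, and total carbohydrate cannot distinguish undigested mannan from other polymers. A productive tank could thus be discarded with every control behaving properly.

Use dialysis and freeze-drying, and add one check: for each tank, digest an extra aliquot of concentrate spiked with pure mannan at a few times the detection limit. If most of the added signal appears, accept the reading and drop that tank if it is negative. If recovery is poor, keep the tank, fractionate its concentrate by anion exchange with a salt gradient, and repeat the spiked and unspiked digests on desalted fractions before judging it.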